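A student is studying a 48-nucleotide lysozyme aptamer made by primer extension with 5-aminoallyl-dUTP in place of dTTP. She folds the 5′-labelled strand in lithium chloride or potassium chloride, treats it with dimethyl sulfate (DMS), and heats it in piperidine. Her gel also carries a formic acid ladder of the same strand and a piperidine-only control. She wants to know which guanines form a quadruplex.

**1. Which residues should she expect to give bands?**

Aminoallyl-dU (X) is cleaved in both reactions, although the thymine it replaces is silent. She should read the ladder as A+G+X and the DMS lanes as G+X. After anchoring on a distinctive cluster, she assigns ladder-only bands to A and separates G from X using the known sequence.

**2. What goes wrong if she expects gaps at X?**

Counting upward, every X band pushes later assignments toward the 3′ end by one purine in the ladder, or one guanine in a DMS lane. An X beside a protected tract can also pass for an exposed guanine. She should calculate 1 − (potassium intensity / lithium intensity) only at guanines, after subtracting background and normalising to lane totals.

**3. Would a clean piperidine-only lane rule out X bands?**

No, because they can still appear in treated lanes. The evidence for X cleavage is qualitative and limited, so she can check doubtful bands by probing a thymine version, which should lack them.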